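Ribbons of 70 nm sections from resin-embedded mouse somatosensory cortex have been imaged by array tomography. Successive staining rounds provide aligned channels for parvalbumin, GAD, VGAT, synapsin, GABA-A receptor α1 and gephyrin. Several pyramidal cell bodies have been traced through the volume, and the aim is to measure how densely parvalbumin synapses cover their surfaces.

Each required marker multiplies the count by its detection probability. For gephyrin at somatic inhibitory synapses, that is roughly 0.65–0.80 even in thin sections, and lower for smaller boutons. Requiring it therefore gives a low, size-biased density.

Remove that factor by accepting parvalbumin boutons with GAD, VGAT and synapsin together on at least two consecutive sections, plus adjacent somatic α1 on at least one. Divide by surface area, and score gephyrin separately. Since laboratories report differing results, verify some gephyrin-negative contacts by electron microscopy.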